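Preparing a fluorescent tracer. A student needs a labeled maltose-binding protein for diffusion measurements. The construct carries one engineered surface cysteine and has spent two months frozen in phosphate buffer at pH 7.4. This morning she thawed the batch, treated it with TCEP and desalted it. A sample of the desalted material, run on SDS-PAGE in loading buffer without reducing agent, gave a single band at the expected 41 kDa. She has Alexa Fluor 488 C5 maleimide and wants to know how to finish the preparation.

She can label the protein as planned. Trouble arises when an engineered cysteine has formed a disulfide between two protein molecules and the reductant fails to open it. Some such dimers resist TCEP and need about 10 mM DTT. With the thiol unavailable, prolonged exposure to maleimide puts dye on lysines, and the product may still respond in a binding assay.

Her gel rules out that dimer. It contained no reducing agent, so a surviving disulfide dimer would have appeared near 82 kDa. The treated batch shows only monomer, and there is no reason to change reductants or screen other conditions. The ordinary procedure applies.

1. Measure the protein concentration and begin promptly, because free thiols can oxidize on standing.
2. Add a fivefold molar excess of dye and incubate for two hours at room temperature and pH 7.4, protected from light. These conditions favor the fast thiol reaction over the slow reaction with amines.
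3. Treat the cysteine-free parent protein alongside it. This control should remain nearly unlabeled.
4. Remove free dye by desalting, since it would inflate the apparent incorporation and contribute a rapidly diffusing signal.
5. Calculate the molar dye concentration by dividing the absorbance at 493 nm by 72,000 M⁻¹ cm⁻¹ and the path length in centimeters. Divide by the protein concentration, allowing for the dye's contribution if this is measured at 280 nm. Expect about one dye per protein.
6. As for any new site-specific conjugate, confirm the position by tryptic digestion and tandem mass spectrometry. Search for +698.099 Da and the hydrolyzed adduct at +716.110 Da, allowing either on cysteine, lysine or the amino terminus. Only the cysteine should be modified.

The TCEP treatment she has already performed is adequate, and the finished tracer can go on to the diffusion measurements.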